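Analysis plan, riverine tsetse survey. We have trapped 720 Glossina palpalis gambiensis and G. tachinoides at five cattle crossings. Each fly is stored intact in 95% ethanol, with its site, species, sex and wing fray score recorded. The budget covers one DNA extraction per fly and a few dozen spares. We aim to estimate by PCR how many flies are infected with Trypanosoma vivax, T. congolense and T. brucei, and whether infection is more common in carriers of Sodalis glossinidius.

We will extract only the head with its proboscis. Whole-fly extracts would count swallowed parasites as infections, because their DNA reportedly lasts up to eight days in abdomens, against 24 hours in heads. With meals every three days, 5% of them infected, residue alone could make about 13% of abdomens positive, but only 2% of heads.

One extract will serve all four targets. Heads contain foregut and salivary ducts, and yield Sodalis and all three trypanosomes, including T. brucei far more often than gland dissections suggest.

Each head will be removed with a fresh blade, frozen in liquid nitrogen, crushed and column-purified into 60 µL. We will run ITS1 and Sodalis haemolysin PCRs, check negatives with a tsetse PCR and sequence representative positives.

Each trypanosome species will have its own logistic regression on Sodalis status, sex, age and a combined site-and-fly-species factor.

Head positivity will be reported as an infection proxy that misses midgut-only infections and does not prove transmissibility. Because the clearance times are preliminary, spare extractions will go to paired abdomens for comparison.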